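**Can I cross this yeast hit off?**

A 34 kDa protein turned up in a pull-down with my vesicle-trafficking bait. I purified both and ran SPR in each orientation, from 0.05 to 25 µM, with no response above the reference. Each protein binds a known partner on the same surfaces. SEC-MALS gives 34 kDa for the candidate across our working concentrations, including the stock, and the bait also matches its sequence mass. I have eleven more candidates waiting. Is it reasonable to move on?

**Best answer:** Yes, drop it from your list of direct binders.

Two negative orientations can mislead when the purified candidate is a noncovalent homo-oligomer. A bait may catch free subunits in lysate through a surface that becomes buried on assembly. For a dimer of that kind, you would separate the subunits on the chip with a short acid pulse, check that half the immobilized signal remained, and try the bait again.

Your 34 kDa chain measures 34 kDa in solution, however, even at stock concentration. You have already tested the monomer, and your bait is monomeric too. There is no partner subunit to remove, so acid would only risk damaging the protein.

The ordinary interpretation therefore applies. The known partners show that your surfaces are active, reversing the orientation makes obstruction by coupling less likely, and you covered a sensible concentration range. Record "no direct binding detected up to 25 µM under these conditions." The protein may have stuck to the beads or arrived through another partner. Go on to the next candidate.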